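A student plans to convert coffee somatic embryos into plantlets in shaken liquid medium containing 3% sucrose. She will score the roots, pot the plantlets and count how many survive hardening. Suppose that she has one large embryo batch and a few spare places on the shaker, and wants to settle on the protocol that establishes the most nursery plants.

She should compare 3% glucose with her 3% sucrose before fixing the protocol.

**1. Why question such a standard sugar?**

In black pepper somatic embryos, liquid conversion in 3% sucrose yields weak taproots, and roughly half the plants die in hardening even with an added rooting passage. Conversion in 3% glucose yields thick, branching taproots, and nearly all survive direct potting. Whether coffee responds this way is unsettled.

**2. Should she change her multiplication medium too?**

No. The two stages can need different sugars. Pepper embryos barely multiply in 3% glucose, so they are bulked up on 1% sucrose and switched only for conversion. She should leave her own multiplication medium alone.

**3. How should she run the comparison and choose?**

She should divide the batch between the sugars, with at least three flasks each, and score roots and glassiness at 30 days. She then pots both groups directly, hardens them alike and counts survivors. She adopts glucose if it establishes more plants, and keeps sucrose if it does as well.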